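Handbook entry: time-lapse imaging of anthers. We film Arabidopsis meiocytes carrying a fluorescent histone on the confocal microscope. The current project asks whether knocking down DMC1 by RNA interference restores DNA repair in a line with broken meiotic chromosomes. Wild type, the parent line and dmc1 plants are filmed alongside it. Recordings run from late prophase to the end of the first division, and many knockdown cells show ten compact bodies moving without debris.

1. Extend recordings through anaphase II. Even on film, broken chromatids can travel as whole bodies, probably held together by sister cohesion.
2. Count fragments after sisters separate in about 50 cells per genotype, from several plants. Use spreads if small pieces escape detection.
3. Compare each plant's fragmented fraction with the dmc1 values. Rescue requires similarly low damage at this stage, plus evidence that breaks formed.
4. Count seeds per silique. Full rescue should approach dmc1 fertility, whereas a yield like the parent line's suggests continuing damage.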